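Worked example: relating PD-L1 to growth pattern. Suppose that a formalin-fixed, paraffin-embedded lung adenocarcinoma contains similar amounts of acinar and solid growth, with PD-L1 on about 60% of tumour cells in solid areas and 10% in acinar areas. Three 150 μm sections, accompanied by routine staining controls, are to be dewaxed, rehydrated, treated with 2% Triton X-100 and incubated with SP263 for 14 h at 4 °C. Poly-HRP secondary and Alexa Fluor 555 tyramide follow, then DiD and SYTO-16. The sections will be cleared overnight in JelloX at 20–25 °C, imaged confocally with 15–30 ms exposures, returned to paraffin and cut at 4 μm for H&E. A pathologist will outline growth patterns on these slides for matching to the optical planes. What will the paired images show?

The obvious expectation is that regions outlined as solid on H&E will match areas rich in membranous PD-L1 fluorescence, while acinar regions will match sparsely stained ones.

This depends on the architecture surviving, because the H&E is made after detergent treatment, staining, clearing, imaging and a second embedding. To undo the comparison, those steps would have to erase gland lumens, break up sheets of tumour, or warp the tissue until the slides could no longer be matched to the optical planes.

They are too mild for that. Formalin has already cross-linked the proteins that hold the tissue together. Triton X-100 extracts lipids, many of which were lost during the original paraffin processing, and leaves that framework intact. The antibody incubation is cold, and clearing at room temperature matches refractive index without digesting tissue. Exposures of tens of milliseconds may bleach a little dye, but at ordinary imaging powers they cause negligible heating. Re-embedding may add slight shrinkage or tilt, which would complicate matching individual cells. Growth patterns, however, extend over hundreds of micrometres or more, and vessels, lumens and section edges provide landmarks. The PD-L1 signal is also recorded before re-embedding, so that step cannot alter it.

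The straightforward reading therefore holds. The H&E slides will show recognisable acinar and solid growth that can be aligned with the fluorescence planes in all three sections. Alexa Fluor 555 will outline about 60% of tumour cells in solid areas and about 10% in acinar areas. If the two patterns contribute similar numbers of cells, the overall score will be roughly 35%, with individual planes scoring higher or lower according to how much solid tumour they contain.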